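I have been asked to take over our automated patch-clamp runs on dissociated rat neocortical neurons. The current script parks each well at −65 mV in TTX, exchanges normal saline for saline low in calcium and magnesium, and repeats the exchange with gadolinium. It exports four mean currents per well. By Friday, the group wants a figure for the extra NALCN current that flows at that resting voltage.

A quick plate average could make NALCN look tiny or absent. Gadolinium can also block a voltage-dependent outward current that appears in low divalents, and near rest the two would partly cancel. Adding wells would only make that biased answer more precise.

So I need to change the script. I'll add 50 ms pulses from −100 to −50 mV, disable automatic leak subtraction, and average each pulse's last 5 ms. For every well, I'll take the low-divalent response and subtract the response remaining in gadolinium, calling that D(V).

The outward current is poorly characterized, and my cells might lack it. Reversal well negative of 0 mV would tell me it's there. It should matter least around −100 mV, so I'll check that D(V)/V flattens there. Without flattening, I need deeper pulses and have no answer yet. With it, driving force from a 0 mV reversal gives me 0.65 × D(−100).

On Friday I'll show that beside the net current at −65 mV and call it approximate. Other gadolinium targets could inflate it, but I mustn't say "at most." I'm assuming constant conductance, and if NALCN loses conductance on hyperpolarization, as it can in cell lines, I could be nearly threefold low.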